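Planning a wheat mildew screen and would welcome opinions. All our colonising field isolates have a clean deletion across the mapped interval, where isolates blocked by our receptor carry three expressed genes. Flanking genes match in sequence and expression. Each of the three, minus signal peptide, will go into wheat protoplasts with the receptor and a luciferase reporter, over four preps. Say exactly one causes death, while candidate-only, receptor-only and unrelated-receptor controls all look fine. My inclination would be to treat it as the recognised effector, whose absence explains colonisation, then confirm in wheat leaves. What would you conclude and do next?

A deletion shared by all the colonising isolates gives a simple route to escaping recognition, and it leaves three expressed candidates to distinguish. An effect of the deletion on a neighbouring gene would be a competing explanation, but the flanking genes match in both sequence and expression. There is also no virulent allele of the candidate to test for lost recognition, since those isolates lack the gene altogether.

The main risk in a luciferase death assay is that the signal falls for reasons unrelated to recognition. Here the candidate-only control excludes toxicity of the fungal protein, the receptor-only control excludes autoactivity, and the unrelated receptor argues against a general effect of coexpression. Consistency over four preparations makes a poor transfection an unlikely cause. Removing the signal peptide is appropriate for an effector recognised inside the cell, and wheat protoplasts supply the relevant host machinery.

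One of the two negative candidates could be poorly expressed and so be missed. That would not weaken the positive result, and because the deletion removes all three, colonisation would still be explained by loss of recognition at this locus. It would matter only for a claim that no other gene in the interval can be recognised, which you do not need to make. The remaining gap is whether a response to overexpression in isolated cells holds in intact tissue, and your leaf experiment addresses that.

On that outcome, I would treat the candidate as the recognised effector, with its deletion as the well-supported explanation for these isolates colonising plants carrying your receptor. Go ahead with the screen and then confirm in wheat leaves, as you propose.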